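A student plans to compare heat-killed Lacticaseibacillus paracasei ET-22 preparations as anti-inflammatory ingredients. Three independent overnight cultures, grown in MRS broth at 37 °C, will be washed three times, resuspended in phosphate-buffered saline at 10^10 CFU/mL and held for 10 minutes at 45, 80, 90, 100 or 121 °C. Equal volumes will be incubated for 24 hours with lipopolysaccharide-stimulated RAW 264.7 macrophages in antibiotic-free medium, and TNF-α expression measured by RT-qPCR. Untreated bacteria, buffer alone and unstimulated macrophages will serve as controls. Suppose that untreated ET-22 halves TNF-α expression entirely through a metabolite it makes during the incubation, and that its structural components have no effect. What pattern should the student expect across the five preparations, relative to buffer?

Let's start with what each treatment does to the cells, because under our assumption only metabolically active bacteria can lower TNF-α. L. paracasei grows at 37 °C, and 45 °C is around its upper growth limit. Ten minutes there is a mild heat shock, so we should expect nearly all the cells to survive and resume metabolism alongside the macrophages, with no antibiotic to stop them.

Could survivors also matter at 80 °C? We start with 10^10 CFU/mL, and even a small remnant could multiply over 24 hours. But this organism forms no spores, and it typically loses roughly a log within minutes at 60 °C, and within seconds or less at 80 °C. Provided the whole suspension reaches temperature, meaningful survival is unlikely at 80 °C or above. Washing has also removed metabolite made in the broth.

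So we expect a step. The 45 °C preparation should give about half the TNF-α expression of buffer, like untreated bacteria, while the 80, 90, 100 and 121 °C preparations should all match buffer. The 45 °C result would reflect live bacteria, so we cannot read it as gentle killing preserving an active ingredient. We should plate every preparation before and after incubation, and replace 45 °C with a verified lethal treatment if we want five killed preparations.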